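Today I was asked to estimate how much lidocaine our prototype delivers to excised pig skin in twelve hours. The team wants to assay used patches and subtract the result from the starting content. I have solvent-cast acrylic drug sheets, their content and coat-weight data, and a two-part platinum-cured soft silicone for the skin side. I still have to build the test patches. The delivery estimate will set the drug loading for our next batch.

The subtraction only works if the whole patch comes back. Drug in any silicone left on the skin would count as delivered, and layers that separate early could alter delivery itself. Curing the gel on a liner and transferring it would invite those errors, since set gel grips acrylic weakly. I will let it crosslink on the drug sheet, where it can wet the surface first.

I need an even matrix with residual solvent below 1%, so I will begin with an hour at 80 °C and measure what remains. Once the sheet is cool and fixed flat, I will mix the silicone 1:1, degas it, spread 15–20 mg/cm² and heat it at 80 °C for 20 minutes. Going down to 10 mg/cm² would risk incomplete cure.

Lidocaine needs its own small trial, because amines can inhibit platinum catalysts and heating may drive off some drug. I will check for smearing and residue after peeling, measure release, and take my starting content from finished patches. Then I can begin the skin experiment.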